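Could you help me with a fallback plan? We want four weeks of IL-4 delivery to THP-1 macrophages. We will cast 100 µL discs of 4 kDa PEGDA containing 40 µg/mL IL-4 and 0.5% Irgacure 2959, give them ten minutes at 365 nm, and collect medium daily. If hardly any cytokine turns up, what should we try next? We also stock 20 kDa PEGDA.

Before changing polymers, notice that a few micrograms of cargo must survive the manufacture of each disc. Reactive processing can exact a roughly fixed cost in material, and the less you put in, the greater the share that it takes.

Your IL-4 is probably paying that cost to radicals, which may modify it or bond it to the gel. Expect under 2% to be detectably released. It will look like a pore-size problem, but wider pores cannot repair or untether a protein, and TGF-β1 recovery stays poor even with 20 kDa PEGDA.

I would change the order of operations, and I would do it from the outset. Polymerise 10% of your 4 kDa PEGDA with 5% 3-sulfopropyl acrylate potassium salt and no protein. Wash each disc in 5 mL PBS for five days at 37 °C, sterilise it, and rinse three times. Then leave it for 24 hours at 37 °C in 0.5 mL of IL-4, starting near 2 µg/mL. The sulfonate groups attract the positively charged cytokine and let it go over weeks. If the dose is wrong, alter the soak concentration, and if the duration is wrong, alter the comonomer content.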